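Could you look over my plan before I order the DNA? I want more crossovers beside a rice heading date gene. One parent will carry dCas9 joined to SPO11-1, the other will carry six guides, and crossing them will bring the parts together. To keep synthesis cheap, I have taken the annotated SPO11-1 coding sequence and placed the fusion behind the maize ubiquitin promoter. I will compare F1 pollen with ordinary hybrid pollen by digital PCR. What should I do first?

Change the order to the genomic SPO11-1 sequence, introns included. Your current design amounts to a cDNA fusion, which is unlikely to restore mutant fertility or stimulate crossovers in rice. Delivering guides through a cross does not change that.

Next, transform callus from the seeds of a spo11-1 heterozygote and identify homozygous mutant regenerants. Compare their seed set with dCas9-only controls. Blot anthers for intact fusion, since released SPO11-1 could also rescue them.

Once it passes, make crosses from many events and screen the F1 plants for full-length protein, each guide and target binding by ChIP-qPCR.

Add a third sample to your pollen runs by pooling pollen from the two parents. Its apparent recombinants are all errors, and they may be as numerous as your real ones. Subtract its rate from both hybrid rates before dividing, propagate all three counting errors, and give the uncorrected ratio too.

Success has been patchy across labs, so verify any gain in heterozygous offspring against siblings that inherit the fusion without guides.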